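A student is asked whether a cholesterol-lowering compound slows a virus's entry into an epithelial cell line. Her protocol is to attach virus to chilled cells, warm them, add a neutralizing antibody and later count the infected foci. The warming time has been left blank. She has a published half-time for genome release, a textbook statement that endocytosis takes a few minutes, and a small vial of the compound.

Choose the warming time from a vehicle-only curve made with the same virus, cells and antibody, using the point where half the infectious virus has escaped neutralization.

**1. Why can neither of her existing numbers fill the blank?**

Escape time depends on the stopping procedure as well as the biology. It can greatly exceed the genome release time, although uptake happens first. For human astrovirus 1, half-release takes under an hour, yet half-escape from polyclonal serum takes roughly two. Stopping too early leaves so few control foci that inhibition is invisible. A long default is also unsafe, since human metapneumovirus can pass half-escape within about ten minutes.

**2. How does she build the curve?**

She first fixes the antibody, dilution, exposure time and temperature, and recalibrates whenever one changes. She adds antibody at time zero and checks that almost no foci survive, since survivors suggest weak neutralization or accidental warming. She then samples at 5, 10, 20, 30, 60, 120, 180 and 240 minutes and calculates:

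Escaped fraction = foci with antibody ÷ foci without antibody.

If the first warmed sample exceeds 0.5, she repeats with earlier points. If counts are still rising at the end, she adds later ones. She then interpolates between the points on either side of 0.5. Only if calibration is impossible should she borrow a time, taking it from the closest matching reagent for the same virus.

**3. How does she test the compound and interpret the outcome?**

She stops compound and vehicle wells identically at the chosen time and normalizes each to its own antibody-free wells. Slower entry lowers the escaped fraction. She checks any delay by comparing fold changes with an antibody-free assay, without subtracting one assay's half-time from the other's. To measure true internalization time, she would need to inactivate surface virus by chemical or biochemical means other than antibodies.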